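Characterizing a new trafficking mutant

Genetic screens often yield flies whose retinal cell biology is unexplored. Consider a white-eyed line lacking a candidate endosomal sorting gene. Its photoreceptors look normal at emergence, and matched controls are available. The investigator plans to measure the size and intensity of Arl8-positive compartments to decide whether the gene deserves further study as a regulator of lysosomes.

Begin by piloting brightness and duration for this particular mutant. Borrowed settings can mislead in either direction. White-eyed flies with a mild crumbs allele show enlarged, brighter Arl8 compartments under 12-hour days at 2,100–2,500 lux and stay intact for ten days. Strong Vps26, rdgC or culd mutants, however, can suffer damage within that time at 1,200–2,000 lux, even with dark nights. Simply choosing dim light is also risky, since it may conceal a light-dependent change, although some other endolysosomal defects do appear in room light.

House both genotypes at 25°C with dietary carotenoids, under several intensities from room level to about 2,500 lux, always with 12 dark hours. Sample at intervals, such as days two, five and ten, dissecting at a fixed hour. Stain with phalloidin, and shorten or dim any exposure that harms rhabdomeres. Also inspect controls for Arl8 rows, which form reliably only after bright days. Without them, a negative result is inconclusive.

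No universal setting is established. Fix your conditions from the pilot, then measure fresh flies, dividing spot size and intensity by the concurrent control means.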